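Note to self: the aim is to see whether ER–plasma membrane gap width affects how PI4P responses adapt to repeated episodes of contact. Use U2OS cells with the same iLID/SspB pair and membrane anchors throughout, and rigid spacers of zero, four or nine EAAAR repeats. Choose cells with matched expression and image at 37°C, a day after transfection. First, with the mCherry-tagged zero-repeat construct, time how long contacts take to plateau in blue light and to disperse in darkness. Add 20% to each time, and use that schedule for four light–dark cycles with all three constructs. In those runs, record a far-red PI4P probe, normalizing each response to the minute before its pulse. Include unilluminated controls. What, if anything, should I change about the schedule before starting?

The schedule comes from one construct and will be applied to three. Because the readout is adaptation, each pulse needs to start from a comparable state of contact, or leftover tethering will look like a memory of earlier pulses.

Far-red imaging should not activate iLID, and neither should ordinary mCherry excitation. Temperature affects dark reversion, but it is 37°C throughout. The probe can shelter some PI4P, although matched expression should make that similar across groups, and unilluminated cells will reveal drift and bleaching from imaging.

The spacer sets the gap, but it also sets how easily SspB reaches iLID. A longer tether may capture partners across existing junctions, while the shortest needs the membranes pulled unusually close. Reach and strain also affect rebinding once the light is off. The photochemistry is identical, yet a contact held by many tethers disperses at a rate that depends on their number and geometry. The zero-repeat contacts could well clear fastest, and nothing ties the difference to 20%.

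If longer tethers persist into the next cycle, PI4P transfer to the ER and its removal by Sac1 could continue through the supposed rest. Normalizing to the preceding minute would then conceal the lowered baseline, and the altered response would look like gap-dependent adaptation. Unilluminated controls cannot expose this because they never form the induced contacts. Slow PI4P recovery after contacts have really dispersed is different, since that belongs to the biology being measured.

I will time formation and dispersal for mCherry-tagged versions of all three constructs, then use one shared schedule built from the slowest of each plus 20%, with the baseline minute added after that dark interval. My one check will be to run this calibration through all four cycles and confirm that contacts return to their starting level. I am confident that the change is worth making, though unsure how large the differences between spacers will be.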